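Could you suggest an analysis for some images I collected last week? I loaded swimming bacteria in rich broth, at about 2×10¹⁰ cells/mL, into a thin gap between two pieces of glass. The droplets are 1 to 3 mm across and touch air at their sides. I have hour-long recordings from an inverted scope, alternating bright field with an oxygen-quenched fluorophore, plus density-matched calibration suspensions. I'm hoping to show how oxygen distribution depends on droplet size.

Mask each droplet's settled centre using bright field, frame by frame, and calculate oxygen only in the surrounding swimmers. Bacteria that stall without oxygen fall into a light-scattering layer, making anoxic liquid look dim and therefore oxygenated. Your calibration suspensions match its cell density at best, without the layering. Converting everything would particularly flatter your largest droplets.

With uptake like that of E. coli, oxygen should reach only about 200 µm inward, so expect cores at all your sizes. Their boundaries will move. On a fresh droplet, zoom in to establish that central cells stop while outer ones keep going, then report masked regions as presumed anoxic. If your organism swims anaerobically, this boundary won't be available.

For the shell, subtract background, average by edge distance and normalise to the air standard, giving F. Linear quenching gives c/c_sat = (F₀/F − 1)/(F₀ − 1), with F₀ the normalised anoxic signal. Flag the dense rim and allow it to be undersaturated.

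The error has no established size, so don't attempt a fixed correction. Check that each profile nears zero where its mask begins.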